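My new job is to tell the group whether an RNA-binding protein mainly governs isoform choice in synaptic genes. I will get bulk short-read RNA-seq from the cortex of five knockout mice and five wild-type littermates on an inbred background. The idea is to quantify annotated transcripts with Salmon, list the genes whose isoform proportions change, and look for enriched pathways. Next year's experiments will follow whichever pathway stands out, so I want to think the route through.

Each read comes from a short piece of RNA, and often that piece belongs to several isoforms. Salmon assigns such reads probabilistically, which inflates the variance of transcript counts. Any false switches I call will pass straight into the enrichment, so the usage test deserves most of my effort.

First, I'll run Salmon with 100 Gibbs resamples per sample and import with catchSalmon. I'll compute `catch$counts / catch$annotation$Overdispersion` to restore the usual mean-variance trend, and only then filter and normalize.

Second, I'll run glmQLFit and diffSplice, with at least edgeR 4.6.0 and limma 3.64.0. In simulations of low-variability mice with twofold changes, this pipeline ranks best and controls the false discovery rate (FDR). I can't say how much of that comes from division itself.

Third, any second opinion needs its own input. Division controls DEXSeq's gene-level FDR, but its transcript tests are too liberal regardless. Division worsens satuRn's rankings, so it would get raw estimates, and with five mice per group its empirical P-values will probably find little or nothing. I'll omit DRIMSeq, whose FDR is excessive with both inputs. Division may suit negative binomial models better than binomial or multinomial ones, but that explanation is unproven.

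Fourth, since labs get different results, I'll simulate several sets of reads with known switches and unchanged genes, matching our annotation, variability and replication. After Salmon, I'll run edgeR and any rival on both inputs, filtered separately and then on one shared transcript list. A gap that disappears on the shared list points to filtering. One that remains implicates the divided values without telling me why. I'll discard options with excessive FDR and take the most powerful survivor, keeping the inputs above if differences are within run-to-run scatter.

Finally, I'll test enrichment against the genes that were eligible for usage testing. Unless my simulation favors something else, the hits will come from edgeR on divided counts.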